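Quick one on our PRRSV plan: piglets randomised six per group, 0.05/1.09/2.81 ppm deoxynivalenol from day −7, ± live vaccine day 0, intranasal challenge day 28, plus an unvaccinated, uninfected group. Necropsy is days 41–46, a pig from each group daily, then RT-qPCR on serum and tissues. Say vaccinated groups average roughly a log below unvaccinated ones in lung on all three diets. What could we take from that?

You could take it that vaccination lowered lung viral RNA roughly tenfold at 13–18 days after challenge, and that the benefit held at up to 2.81 ppm deoxynivalenol, assuming the difference stands clear of pig-to-pig scatter.

The pigs are randomised, and each diet has its own unvaccinated, challenged comparison, so the reduction can be credited to the vaccine. I did think about the six-day necropsy window, since lung loads may well be falling by then. But to create that gap, vaccinated pigs would have to be sampled later than unvaccinated ones, and you're taking one from every group each day. Any decline is shared across groups, so it adds some scatter without favouring either side. Fit log load against vaccine, diet and their interaction, with necropsy day as a block, and that shared variation comes out too.

The overall vaccine effect is your best-supported result, with 18 pigs against 18. If the standard deviation were around 0.7 log, as a rough illustration, its 95% interval would be about ±0.5 log. Comparing the size of that effect between diets is less precise with six per group, so a modest loss of protection could go unseen.

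I'd write it as: “Vaccination reduced lung PRRSV RNA by approximately 1 log10 on all three diets, with no evidence that deoxynivalenol weakened this effect at the doses tested,” and give the intervals alongside.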